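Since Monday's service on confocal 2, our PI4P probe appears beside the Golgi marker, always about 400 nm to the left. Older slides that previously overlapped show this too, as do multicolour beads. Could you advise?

The channels on confocal 2 are out of register, almost certainly from the service. The beads and old slides show that your probe and cells are fine. A constant sideways shift suggests a displaced dichroic, misaligned laser or lost software correction.

Ask the facility manager to call the engineer back, and send a bead image with the objective, settings and measured offset. Have them warn anyone who has used the instrument since Monday, and leave the optical adjustments to them.

To narrow it down, image 100 to 200 nm multicolour beads and check whether the channel correction was reset. If your sequential tracks switch the main dichroic, try one multiband dichroic for both. If the shift disappears, you have both the cause and a workaround. Take a z-stack too, since there may be an axial offset.

Until it is fixed, use another confocal for colocalisation, or record beads each session with exactly your experimental settings. Images taken since Monday should be recoverable if the offset is stable: translate one channel in Fiji by the bead-measured amount, keep the originals, and verify the correction on an old slide. Don't align the probe to the Golgi marker itself, as that could erase real separation, particularly from a cis-Golgi marker.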